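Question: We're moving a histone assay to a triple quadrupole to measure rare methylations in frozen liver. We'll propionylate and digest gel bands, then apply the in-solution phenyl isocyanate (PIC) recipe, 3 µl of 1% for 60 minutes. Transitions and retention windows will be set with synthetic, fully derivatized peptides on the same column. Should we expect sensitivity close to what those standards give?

Best answer: The obvious fear is that PIC will shift peptides out of their retention windows, but your standards carry the label too. What they can't tell you is whether chemistry designed for a clean solution goes to completion in an extract. Substances recovered along with an analyte may take a share of the reagent, and a detector tuned to the product gives no warning about what failed to react.

Histone peptides from gels are left partly unlabeled by that recipe, with carryover a plausible but untested culprit. Changing instruments won't repair this, though its extent in your liver samples needs measuring. Your transitions will ignore the unlabeled portion, so I'd expect poorer sensitivity than the standards suggest. You could easily blame the instrument, or decide that liver lacks a mark.

Raise the stock to 5% (v/v) PIC, made fresh in acetonitrile in a fume hood. Use 3 µl per 10 µl of peptides, extracted without formic acid and buffered at pH 8.5, for 90 minutes at 37 °C. Don't keep the 1% stock and trust a longer wait, because the one laboratory behind these conditions increased both together. Then process a spare band each way and acquire full scans on a suitable instrument, or add transitions for several abundant unlabeled peptides. Their share of the signal should shrink under the stronger conditions.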